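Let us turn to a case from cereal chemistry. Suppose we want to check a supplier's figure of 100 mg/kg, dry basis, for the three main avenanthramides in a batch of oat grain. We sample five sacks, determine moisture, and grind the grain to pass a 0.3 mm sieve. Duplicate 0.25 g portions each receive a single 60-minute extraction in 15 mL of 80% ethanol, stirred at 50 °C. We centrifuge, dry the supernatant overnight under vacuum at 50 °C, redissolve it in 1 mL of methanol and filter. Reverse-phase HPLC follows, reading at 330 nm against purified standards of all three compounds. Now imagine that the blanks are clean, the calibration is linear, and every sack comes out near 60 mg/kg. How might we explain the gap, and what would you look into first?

Clean blanks and linear calibration cannot reveal losses before injection, so the single extraction is an obvious suspect. It would have to miss 40% of the analyte. However, finely ground grain spends an hour in warm, suitable solvent at 60 mL per gram, and the pellet retains roughly 0.5 mL of the 15 mL. A loss of several percent is plausible, but 40% is unlikely.

Drying and redissolving are also unchecked. Yet vacuum limits oxidation, 50 °C is mild, and the roughly 15 to 25 µg present dissolves easily in 1 mL of methanol. Provided the residue is well dispersed and protected from light, these losses should also be small.

A mismatch between the two figures could be much larger. Avenanthramide content varies severalfold between lots, and hulls make up roughly a quarter of the grain, so a typical value or one measured on groats could explain much of the gap. Different calibration standards could add to it.

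The likeliest reading is that this batch really contains about 60 mg/kg of the three free compounds. The first step is to ask whether the supplier tested this lot, on what fraction, and with which extraction and standards. A spiked portion and a re-extracted pellet would then confirm recovery before the figure is disputed.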